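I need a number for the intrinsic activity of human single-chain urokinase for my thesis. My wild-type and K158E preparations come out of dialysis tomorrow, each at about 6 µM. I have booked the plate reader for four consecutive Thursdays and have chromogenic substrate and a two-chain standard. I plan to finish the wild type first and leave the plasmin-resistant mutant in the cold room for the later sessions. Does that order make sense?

Protect both proteins tomorrow. Urokinase apparently cleaves even K158E after residue 158, and weeks at 4 °C can generate enough two-chain enzyme to pass for intrinsic activity.

Keep both stocks in PBS, pH 7.4, with 10 mM benzamidine. Each Thursday, exchange one aliquot of each into inhibitor-free buffer by size exclusion, because leftover benzamidine suppresses the signal. Measure immediately and discard what remains.

Evidence for mutant activation is modest, and month-long protection is unproven, so take a baseline tomorrow. Remake any preparation whose activity later rises beyond replicate error.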